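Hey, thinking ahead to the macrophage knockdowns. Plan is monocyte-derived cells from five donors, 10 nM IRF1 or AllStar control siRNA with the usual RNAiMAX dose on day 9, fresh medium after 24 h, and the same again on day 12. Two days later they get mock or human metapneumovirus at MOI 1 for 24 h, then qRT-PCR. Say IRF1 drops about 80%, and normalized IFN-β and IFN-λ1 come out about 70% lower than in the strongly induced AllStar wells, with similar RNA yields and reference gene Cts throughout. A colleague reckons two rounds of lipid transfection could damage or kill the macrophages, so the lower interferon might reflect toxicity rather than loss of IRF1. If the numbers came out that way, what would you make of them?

The useful comparison for your colleague's concern is the AllStar wells, because they receive the same lipid, siRNA concentration and two rounds of handling. Any general transfection damage is shared, and those cells still mount a strong interferon response. Toxicity would have to be much worse specifically with the IRF1 siRNA to explain the difference.

Your other numbers argue against that. Losing anything like 70% of the cells should clearly reduce RNA yield, and simple cell loss would largely cancel on normalisation anyway. A general transcriptional collapse would also be hard to square with similar yields and reference Cts. Subtle stress isn't excluded, but it would need to cut interferon more than threefold in just one arm while leaving those measures intact. With 10 nM siRNA, a usual RNAiMAX dose and two days before infection, that is unlikely.

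The separate issue that AllStar cannot cover is a sequence-specific off-target effect. That would require your siRNA to substantially suppress another gene needed for both interferon responses. It is possible, but less likely at this dose than an effect of the verified 80% knockdown, particularly as IRF1 is a transcription factor that can promote both type I and type III interferon expression. A second, independent IRF1 siRNA would be the most useful confirmation.

I would read those numbers as good evidence that IRF1 is needed for full IFN-β and IFN-λ1 mRNA induction by metapneumovirus in these macrophages at 24 hours, with transfection toxicity an unlikely explanation. They would not tell you whether IRF1 acts directly at those promoters or through upstream sensing and feedback, and the remaining 30% could reflect either residual IRF1 or IRF1-independent signalling.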